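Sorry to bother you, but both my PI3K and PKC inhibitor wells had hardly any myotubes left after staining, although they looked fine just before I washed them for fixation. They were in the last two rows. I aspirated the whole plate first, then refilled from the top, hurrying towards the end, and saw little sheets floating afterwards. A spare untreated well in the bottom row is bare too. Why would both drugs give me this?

It almost certainly wasn't the drugs. Your untreated bottom well is bare too, and the cells looked fine beforehand, so they came off during the wash. The last rows sat without liquid longest and then got the fastest refill. Both drying and a jet of liquid can lift myotubes, which are under tension and peel away as the sheets you saw. It's an easy thing to get caught by.

Next time, empty and refill only two or three wells at once. Use a pipette instead of the vacuum, leave a little liquid behind, and run warm PBS containing calcium and magnesium slowly down the wall. You can also skip the first wash by adding an equal volume of warm 8% paraformaldehyde straight to the medium for 15 minutes. Keep later washes gentle too.

Try this on a few spare wells, checking under the microscope after each step. If they still lift, coat with laminin or thin Matrigel, or fix a day earlier, before they contract strongly.

Don't score the damaged wells as a drug effect, although any photographs taken before washing may still be useful. On the repeat, scatter vehicle and inhibitor wells across the rows and photograph them just before fixing, so you can tell a real effect from handling loss.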